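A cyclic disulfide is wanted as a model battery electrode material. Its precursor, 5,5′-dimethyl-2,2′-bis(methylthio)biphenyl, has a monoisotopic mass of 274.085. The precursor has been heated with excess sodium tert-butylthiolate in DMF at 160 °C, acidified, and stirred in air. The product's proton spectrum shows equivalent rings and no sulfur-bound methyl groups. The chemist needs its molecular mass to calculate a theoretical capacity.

Derive the mass from the atoms that can leave.

Replacing two methyl groups with hydrogens removes two carbons and four hydrogens, so the dithiol is M − 28.031, or 246.054. Oxidation removes two more hydrogens, so the disulfide is M − 30.047, or 244.038.

However, hot thiolate can also expel one sulfur from this kind of biaryl, closing an aromatic ring. Subtracting another 31.972 gives the dibenzothiophene at M − 62.019, or 212.066. This is the leading candidate here, although precedent is thin.

Every route removes both SMe signals and leaves equivalent halves, so those observations cannot select a formula. Mass can. Record a high-resolution spectrum with soft ionization, allow for the ion type, and match it against all three values. Add sulfur analysis if fragmentation could explain the loss.

Geometry supplies an earlier hint. Closure flattens the biaryl, turning the narrowly split protons ortho to the linking bond into deshielded bay protons. Compare their shift with similarly substituted compounds.

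Calculate a disulfide capacity only after establishing two sulfurs and then their oxidation state.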